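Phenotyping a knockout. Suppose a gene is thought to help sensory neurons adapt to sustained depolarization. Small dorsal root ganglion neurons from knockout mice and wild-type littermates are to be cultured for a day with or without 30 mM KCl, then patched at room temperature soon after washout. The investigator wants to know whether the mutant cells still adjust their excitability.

The customary test increases current steps until one spike appears. This threshold, step rheobase, often shows no clear change even in treated wild-type cells, so both genotypes can seem unresponsive. Adaptation shows as a higher ramp threshold and fewer spikes to strong steps. Give every cell 1 s ramps and steps from −60 mV, in 10 pA increments to 1 nA, and count spikes at one to four times step rheobase. Score cells that fire only to steps as 1 nA on ramps, analyzing with and without them. Judge the knockout by KCl's effect on ramp threshold and spike counts.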